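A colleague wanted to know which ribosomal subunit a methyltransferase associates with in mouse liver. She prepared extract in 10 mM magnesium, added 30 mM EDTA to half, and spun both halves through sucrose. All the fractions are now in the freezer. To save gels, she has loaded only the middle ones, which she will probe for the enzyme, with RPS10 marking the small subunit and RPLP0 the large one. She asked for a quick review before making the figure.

Assign the subunits from 18S and 28S rRNA, separately in each gradient, before interpreting either marker. In human lysate, 30 mM EDTA appears to remove essentially all RPS10 from the small subunit, leaving it at the top of the tube. Some RPLP0 comes off the large subunit too. Her middle fractions could therefore contain plenty of small subunits and give no RPS10 band. The evidence is qualitative and limited to one human line, so she needs to check what happens in liver.

She should thaw every fraction, including the loading zone, and extract both RNA and protein. The untreated positions cannot be reused, because EDTA loosens the subunits and slows their sedimentation. After confirming that polysomes and 80S ribosomes have collapsed and the rRNA is intact, she should blot the whole series beside input and keep only markers that follow their rRNA.

She can then compare the methyltransferase with the RNA profiles. If it has moved to the top, subunit binding remains possible, since real ribosomal proteins can end up there as well.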